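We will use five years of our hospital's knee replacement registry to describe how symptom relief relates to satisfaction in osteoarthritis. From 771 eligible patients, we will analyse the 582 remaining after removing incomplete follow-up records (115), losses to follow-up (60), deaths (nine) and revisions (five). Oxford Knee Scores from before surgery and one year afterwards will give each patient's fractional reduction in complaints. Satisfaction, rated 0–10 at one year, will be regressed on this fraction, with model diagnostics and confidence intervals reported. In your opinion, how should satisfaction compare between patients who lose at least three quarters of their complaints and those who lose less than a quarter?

Let's put rough numbers on this. If we start with an Oxford score of 18 out of 48, we have 30 points of complaints. Losing three quarters takes us above 40, while losing less than a quarter leaves us below 26. The first patient has a nearly comfortable knee, and the second remains substantially limited after major surgery.

We might worry about ceilings, since satisfaction stops at 10. That will bunch the best results and may bend the regression, but it cannot plausibly close so wide a gap. With about 30 points as the denominator, a few points of scoring noise shift the fraction by only about 0.1, against a separation of at least 0.5.

We have also excluded 189 of 771 patients, about a quarter, so those remaining could be younger or healthier. That could shift average satisfaction, but erasing the relationship would require many missing patients to be delighted with little relief or unhappy with excellent relief, which is unlikely. The five revisions are too few to matter much.

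We should expect markedly higher satisfaction among those losing at least three quarters of their complaints, roughly 9 out of 10 against roughly 4 to 6, with more scatter in the smaller, poorly relieved group.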